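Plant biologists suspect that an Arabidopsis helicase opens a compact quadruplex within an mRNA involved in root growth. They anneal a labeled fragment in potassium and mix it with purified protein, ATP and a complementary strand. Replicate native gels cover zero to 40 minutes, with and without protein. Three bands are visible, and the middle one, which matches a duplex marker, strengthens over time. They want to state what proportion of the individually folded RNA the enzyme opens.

**1. What would a quick estimate from the duplex get wrong?**

It would credit all product to the intramolecular fold. G-rich strands can also assemble into intermolecular quadruplexes, which yield identical duplex when dismantled. The entire signal could therefore be misattributed, and subtracting the protein-free control would not correct that.

**2. How is the right proportion obtained?**

Confirm the fast intramolecular and slow intermolecular bands using RNA annealed alone in potassium and in lithium, which should weaken the slow band. Sum all RNA species in each lane, divide each band by that sum, and plot the fractions over time. The proportion opened is 1 − m(t)/m(0), where m is the intramolecular fraction. Credit the enzyme only if this loss reproducibly exceeds the loss without protein.

**3. What if only the slow fraction shrinks?**

Then it supplies the net product, and there is no detectable intramolecular unfolding. A weaker, two-tetrad quadruplex can confirm enzyme activity. Brief opening remains possible, because RNA that refolds before capture goes unseen, and interconversion between folds would leave only net changes visible.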